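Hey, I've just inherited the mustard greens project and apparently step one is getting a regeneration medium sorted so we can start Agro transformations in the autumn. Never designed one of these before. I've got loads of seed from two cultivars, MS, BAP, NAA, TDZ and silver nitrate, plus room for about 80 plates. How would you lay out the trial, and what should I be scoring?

I'd test cytokinin, silver and explant type together. My bet is cotyledonary petioles on 2 mg/L BAP with a little NAA and silver.

Use MS with 3% sucrose, 0.8% agar and 0.1 mg/L NAA at pH 5.8, and compare:

- BAP at 1 or 2 mg/L, or TDZ at 0.5 mg/L.
- Silver nitrate at 0 or 3 mg/L, filter-sterilised and added after autoclaving.
- Cotyledons with 2 mm of petiole, or 7 mm hypocotyl segments.

Across both cultivars, three plates per combination makes 72, leaving eight for hormone-free controls. Cut ten explants per plate from five-day seedlings, running each replicate on a different day. Exclude the shoot apex, which gives false regeneration.

Grow at 24°C with 16 hours of light, seal with micropore tape and transfer fortnightly. At three and six weeks, score:

- The percentage of explants with shoots, your main measure.
- Shoots per responding explant.
- Browning, glassiness and callus or roots only.

Treat each plate as one replicate, and check that shoots root on half-strength MS, since TDZ can give stunted clumps. Aim for at least 50% responding, as Agrobacterium and selection will lower that. If nothing gets close, vary NAA from 0.05 to 0.5 mg/L.

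Before autumn, retest the winner on inoculated explants with your Agrobacterium-killing antibiotic. Include two higher NAA levels at the same cytokinin, since infected Chinese cabbage can need more auxin and mustard may too. Then run a kill curve for your selection agent.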